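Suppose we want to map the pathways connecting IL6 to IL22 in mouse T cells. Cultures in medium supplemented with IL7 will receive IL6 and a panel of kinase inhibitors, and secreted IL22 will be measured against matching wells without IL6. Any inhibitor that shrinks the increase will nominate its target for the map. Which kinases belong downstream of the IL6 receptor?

Start with what makes up each reading. Let b be basal IL22 per viable cell, s the effect of IL7 alone, a the effect of IL6 alone, and x any extra secretion requiring both.

- Vehicle gives b.
- IL7 gives b + s.
- IL6 gives b + a.
- Both together give b + s + a + x.

The planned subtraction therefore yields a + x. A silent IL7 well shows that s is zero but says nothing about x. EL4 cells behave exactly this way: IL7 induces no IL22 alone but increases the response to IL6. An inhibitor could thus lower the signal by blocking IL7's contribution and be misplaced downstream of IL6.

To isolate that term, give washed cells all four treatments, count viable cells and use a calibrated ELISA, since a nonlinear readout can mimic synergy. Then calculate:

x = (both − IL7) − (IL6 − vehicle).

Whether x is positive in other T cells remains to be shown, so measure it first. If it is, test inhibitors with and without IL7. If the cells cannot spare IL7, retain it and label the map as the IL6 response in its presence.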